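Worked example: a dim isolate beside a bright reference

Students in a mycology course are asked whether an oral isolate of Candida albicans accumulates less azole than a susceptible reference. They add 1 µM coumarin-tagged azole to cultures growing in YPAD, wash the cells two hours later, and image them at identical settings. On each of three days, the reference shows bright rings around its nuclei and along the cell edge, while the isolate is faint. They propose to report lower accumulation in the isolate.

Faint cells can mislead when this probe is applied in PBS, as rhodamine 6G would be. Under those conditions even a susceptible strain may stay dark, and adding glucose does not help. Bright cells can mislead after long incubations, when the active drug begins to enhance its own entry. A need for growth and damage to membranes are the respective explanations, although both remain inferred.

Here the cultures were growing in rich medium throughout labeling, so the cause of false darkness is absent. The reference confirms this by showing the expected endoplasmic reticulum pattern in every session. The exposure also ended before the late rise would ordinarily begin. The straightforward reading therefore stands.

To quantify it, outline the cells, take their mean intensity, and subtract the mean background of the same image. Obtain one value per strain per day, and report the average and spread of those values. The students may conclude that the isolate accumulates less probe. Attributing this to pumps would require a rhodamine efflux assay, and calling the isolate resistant would require a minimum inhibitory concentration.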